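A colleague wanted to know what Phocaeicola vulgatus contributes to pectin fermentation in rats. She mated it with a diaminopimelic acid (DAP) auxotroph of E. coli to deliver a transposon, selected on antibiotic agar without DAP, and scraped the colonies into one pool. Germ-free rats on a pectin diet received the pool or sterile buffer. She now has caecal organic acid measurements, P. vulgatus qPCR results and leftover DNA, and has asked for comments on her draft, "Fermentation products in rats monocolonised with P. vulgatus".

The word "monocolonised" needs evidence that the E. coli donor is absent. The donor usually resists the transposon's antibiotic, so only DAP starvation stands in its way, and residual DAP, cross-feeding or escape from auxotrophy could let it through. How often this happens is unknown, but E. coli that can grow in a germ-free gut may reach around 10⁹ cells per gram. Her qPCR cannot see it, and her buffer controls never received the pool. I would ask for five things.

1. She should plate the actual inoculum, after outgrowth, in air, where P. vulgatus cannot grow, both with and without DAP. Growth only with DAP suggests donor, while growth without it suggests an escapee or another contaminant. No colonies from N library cells puts the culturable donor fraction below about 3/N with 95% confidence.

2. If she finds donor, she should apply an independent counterselection that P. vulgatus tolerates, then recheck purity and insertion diversity.

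3. Even if the plates are clean, she should test the leftover DNA by shotgun profiling, or at least E. coli qPCR, alongside germ-free samples, extraction blanks and a donor-spiked control. Positives need confirmation by donor-specific markers and culture, since recent gavage can leave DNA from dead cells.

4. She should estimate each species' load by dividing its reads by its genome size, rescaling these values to sum to one, and multiplying by total cells per gram from flow cytometry.

5. If only P. vulgatus is detected, she can keep her title and give the detection limit. If both species are present, she should report a mixed exposure with both loads. Without testing, she should write "rats given the library" and say that carryover was not excluded.

Any donor would cast particular doubt on acetate, formate, lactate and succinate. She can check whether these track donor load, but a lack of correlation would not clear it. Reproducing the differences with pure wild-type P. vulgatus would be stronger evidence.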